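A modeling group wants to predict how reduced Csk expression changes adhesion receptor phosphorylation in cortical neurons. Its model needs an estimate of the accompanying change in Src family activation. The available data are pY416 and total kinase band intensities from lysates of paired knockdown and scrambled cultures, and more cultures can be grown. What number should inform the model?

The usual estimate is the whole-lysate fold change, which averages responsive and unresponsive kinase. Let M be control pY416 near the plasma membrane, where Csk is recruited, and I be the internal signal. If knockdown multiplies only M by a, the lysate changes by

F = (aM + I) / (M + I).

When I dominates, F approaches one even for substantial a. Normalizing to total kinase leaves I in place.

We therefore need to sample M. Biotinylate intact neurons with an impermeant reagent, quench, extract in Triton with phosphatase inhibitors, reserve input, and capture on streptavidin. Exclude SDS from extraction because kinase recovery depends on association with tagged surface proteins.

If a fraction c of M is recovered, pull-down pY416 over input pY416 gives R = cM / (M + I) in controls. With constant recovery and loading,

R(knockdown) / R(control) = a / F.

This approximates a when input is steady. Otherwise, multiply by F.

The two-pool explanation is probable rather than proven. Check captured total Src and Fyn for altered recruitment, and apply the estimate only to their combined surface-associated pool.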